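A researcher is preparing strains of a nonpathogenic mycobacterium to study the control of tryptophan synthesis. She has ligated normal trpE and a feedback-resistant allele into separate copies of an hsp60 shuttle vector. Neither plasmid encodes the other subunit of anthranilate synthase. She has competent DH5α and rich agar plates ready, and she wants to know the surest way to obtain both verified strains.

1. What could go wrong in DH5α?

The resistant allele may yield no correct clones although the normal gene clones readily. The promoter is active there, and unregulated TrpE is probably toxic, though evidence is limited.

2. Will rich agar or the absent subunit prevent this?

Neither can be trusted to protect the cells.

3. What should she do?

She should desalt the mutant ligation, electroporate it directly into the mycobacterium and plate everything. She should verify colonies there by junction PCR and by sequencing amplicons spanning the promoter and insert.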